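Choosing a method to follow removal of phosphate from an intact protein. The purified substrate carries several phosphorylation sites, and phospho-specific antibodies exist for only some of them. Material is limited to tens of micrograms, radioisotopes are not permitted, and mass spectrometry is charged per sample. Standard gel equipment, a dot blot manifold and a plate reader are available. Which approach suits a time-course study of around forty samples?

Phos-tag SDS-PAGE is the best fit. It separates forms by phosphorylation state without site-specific antibodies, so you can follow intermediates as well as the fully dephosphorylated product.

Start with a 7.5% gel containing 25 to 50 µM Phos-tag and twice that concentration of MnCl2, optimizing with untreated and lambda phosphatase-treated protein. Withdraw time points from one reaction into hot SDS buffer. At 100 to 200 ng per lane with silver or fluorescent staining, forty samples need 4 to 8 µg and about four gels. Quantify each band as a fraction of its lane, preferably by fluorescence for linearity. Avoid EDTA in samples and ordinary prestained markers, which distort bands. If blotting, soak the gel in transfer buffer with 10 mM EDTA first.

If the forms resolve poorly, as they may for a large protein, use ordinary gels with Pro-Q Diamond followed by a total protein stain. Dot blots are quicker for the sites your antibodies cover, provided the dephosphorylated control is blank. Malachite green needs roughly 100 pmol or more of phosphate per well, which would probably exhaust your material.

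Freeze a little of each time point, then send only three or four informative samples for mass spectrometry to establish which sites are lost first.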